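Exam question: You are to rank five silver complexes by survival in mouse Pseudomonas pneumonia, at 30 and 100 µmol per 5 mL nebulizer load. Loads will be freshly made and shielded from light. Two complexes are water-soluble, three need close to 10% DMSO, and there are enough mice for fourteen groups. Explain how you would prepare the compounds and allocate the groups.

Model answer: Silver compounds raise concerns about photodecomposition, which fresh, shielded loads address. More consequential is that a helper substance is necessary for only part of the set. Extending it to the rest balances the comparison only if its effect is independent of treatment and dose, and no helper-only control can test that assumption.

For DMSO in this model, the assumption appears false. At 10%, it can strip soluble silver complexes of nearly all their high-dose protection, although the data are few and the cause unknown. An all-DMSO design could thus push two good compounds down the ranking.

I would prepare those two in sterile water, and the other three in the lowest common DMSO percentage that dissolves their top doses, making ten groups. Two more would be concurrent infected shams, one per vehicle. The last two would be bridges, receiving each soluble complex in DMSO at 100 µmol, where the loss is expected. I would measure benefit against the matching sham and, if the bridges differed from their water counterparts, rank only within vehicles.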